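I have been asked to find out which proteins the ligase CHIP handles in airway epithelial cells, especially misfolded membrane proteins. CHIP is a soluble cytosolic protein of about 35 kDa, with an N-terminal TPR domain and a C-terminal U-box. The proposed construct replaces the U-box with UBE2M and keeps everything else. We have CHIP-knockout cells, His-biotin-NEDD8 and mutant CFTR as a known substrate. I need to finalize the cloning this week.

Is there any reason to cut this ligase down further? I would build a set of short fragments from the outset if the E3 were a multipass membrane protein. In that setting, as with AMFR, preserving the membrane region can leave a fusion that is present on a blot but hardly labels anything.

CHIP has no membrane region to preserve. CFTR spans the bilayer, but the concern is about the architecture of the fusion itself. CHIP reaches its clients from the cytosol, largely through chaperones bound to its TPR domain, and the proposed construct keeps that domain. The conventional swap of the catalytic domain is the sensible design.

I'll clone it as drawn and express it with tagged NEDD8 in the knockout, with unfused CHIP for comparison. The routine checks are expression, overall NEDD8 conjugation and CFTR modification. Provided those look right, I'll move on to nickel and streptavidin purification and mass spectrometry, then test interesting candidates for ubiquitination that depends on intact CHIP.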